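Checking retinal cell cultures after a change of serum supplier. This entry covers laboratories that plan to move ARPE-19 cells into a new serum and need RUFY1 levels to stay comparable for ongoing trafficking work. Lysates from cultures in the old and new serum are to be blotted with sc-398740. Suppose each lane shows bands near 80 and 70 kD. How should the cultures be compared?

A quick sum of the bands risks passing a serum that really alters RUFY1, because constant background shrinks fold changes. In HeLa lysates, sc-398740 recognizes the long isoform at 80 kD, while its 70 kD band is non-specific and persists after knockdown. Its behavior in ARPE-19 is untested, so omit the lower band here too unless RUFY1 knockdown in these cells removes it.

Normalize the 80 kD signal to α-tubulin, record it as long-isoform RUFY1, and judge the serum on the new-to-old ratio of that value.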